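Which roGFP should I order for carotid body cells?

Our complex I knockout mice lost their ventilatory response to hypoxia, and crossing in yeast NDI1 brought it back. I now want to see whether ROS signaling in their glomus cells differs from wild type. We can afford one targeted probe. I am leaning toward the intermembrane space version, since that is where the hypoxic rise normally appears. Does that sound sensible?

Order the matrix version, because that is the side NDI1 faces. The intermembrane probe should oxidize in both wild-type and rescued cells, hiding the difference you want to find. Matrix ROS normally drops during acute hypoxia, whereas with NDI1 it climbs. The likely cause is electron leakage from NDI1 as reduced ubiquinone builds up.

Make sure your transgene carries no GFP reporter. Image each cell before, during and after hypoxia near 15 mmHg. Using background-subtracted signals, compute R = F400/F484 and subtract baseline R from the value just before reoxygenation. Positive means oxidation. Confirm recovery, then test the probe with 0.1 mM hydrogen peroxide.

Compare against wild type and knockouts without NDI1. Wild type carrying NDI1 also shows the rise, so it is not a neutral control. To verify that NDI1 carries the response, check that the hypoxic NADH increase survives 1 µM rotenone.

The evidence is thin, so pilot this first. Opposite matrix signs would show altered compartmentalization, without proving that ROS restored the breathing response.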